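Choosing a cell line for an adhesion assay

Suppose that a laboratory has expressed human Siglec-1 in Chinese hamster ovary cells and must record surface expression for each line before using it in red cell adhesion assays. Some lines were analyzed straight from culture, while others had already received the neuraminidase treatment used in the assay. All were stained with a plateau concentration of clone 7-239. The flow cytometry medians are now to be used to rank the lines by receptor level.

Such a ranking may favor the digested lines. Sialic acids crowded on the same membrane engage Siglec-1 and can restrict binding of 7-239, despite its nanomolar affinity. Digestion then increases staining with no gain in receptor. Even a titration plateau does not prove that all receptors are labeled.

Rank the lines with clone 7D2 instead. Although it too blocks ligand binding, its signal changes little on desialylation, making it an approximate measure of abundance.

The evidence for this difference is limited to one engineered mouse line, so verify it in the hamster cells. Incubate one portion of each line with 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C and another with buffer. Confirm that MAL-II staining falls. Titrate each antibody on both portions, keeping the clones in separate tubes. For each clone, subtract background and divide the digested median by the buffer median. A raised ratio for 7-239 with a 7D2 ratio near one indicates unmasking. If both ratios are well above one, measure surface protein independently.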